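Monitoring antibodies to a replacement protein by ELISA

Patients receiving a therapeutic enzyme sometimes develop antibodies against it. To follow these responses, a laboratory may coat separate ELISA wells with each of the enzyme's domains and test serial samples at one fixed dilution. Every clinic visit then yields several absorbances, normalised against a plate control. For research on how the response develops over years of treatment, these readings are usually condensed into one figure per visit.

The highest absorbance can mislead here. One domain may plateau or saturate its well early, then rank first at every visit while binding to the others grows unseen. A stable ranking therefore offers no protection.

Establish whether this applies by plotting each domain's log signal over time and averaging the within-patient correlations between domains. If the strongest stays level while others shift, use the mean log signal of every domain, the strongest included. This recovers only part of the change, so retain the domain plots. A single unsaturated responding domain can still be followed by its own reading.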